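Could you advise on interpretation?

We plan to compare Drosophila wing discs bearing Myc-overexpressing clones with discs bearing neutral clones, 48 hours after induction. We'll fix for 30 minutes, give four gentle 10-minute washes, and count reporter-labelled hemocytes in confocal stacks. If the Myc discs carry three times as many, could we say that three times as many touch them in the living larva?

No, because your count follows a step that throws material away. When groups differ in how firmly something is held, the remainder can differ even if the totals match. Spinning debris from worm extracts does this: a protein that has merely moved onto membranes pellets with them and looks depleted.

Your controls are likely to shed a larger share of their hemocytes, so the ratio could overstate the difference in total contact.

Keep the washes, though. Recruited cells probably adhere more tightly, making that unequal retention your evidence of recruitment. Unwashed discs carry a highly variable loose population, while harsh washing can clear both groups.

Other labs' results are mixed, so mount both genotypes after each of zero to five washes. Check that by three or four, controls are consistently low while Myc discs retain cells. Then report "wash-resistant hemocytes per disc", stating the number, duration and agitation of the washes.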